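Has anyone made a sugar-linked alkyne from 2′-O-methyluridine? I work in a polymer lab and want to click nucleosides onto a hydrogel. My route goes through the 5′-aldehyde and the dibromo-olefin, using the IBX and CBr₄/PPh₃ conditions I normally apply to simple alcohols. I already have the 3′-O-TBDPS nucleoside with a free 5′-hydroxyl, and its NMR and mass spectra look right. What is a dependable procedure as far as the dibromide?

Uridines with a 2′-O-methyl or 2′-fluoro group can largely fail in this sequence when the base is unprotected, even though thymidine tolerates it. You get a highly polar product that stays put despite heating or waiting. The sugar's C3′-endo pucker may let the uracil reach the aldehyde, but that mechanism has not been established. The remedy is a benzoyl on N3, installed as follows.

1. Mask your 5′-hydroxyl with dimethoxytrityl chloride in pyridine. Otherwise the next step will esterify it.
2. Treat the product in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine. Allow 3–4 hours at room temperature and work up.
3. Remove the trityl group over one hour with 3% trichloroacetic acid in dichloromethane containing 3 equivalents of triethylsilane. Wash with bicarbonate and run a column.
4. Check by NMR that the imide NH has disappeared and a benzoyl carbonyl is present around 168–170 ppm.
5. Behind a shield, heat with 2.5 equivalents of IBX in acetonitrile in an 85 °C bath for two hours. Chill, filter and coevaporate with dry acetonitrile. Keep the aldehyde crude.
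6. Stir 2 equivalents of CBr₄ with 4 of PPh₃ in dichloromethane for 30 minutes at 0 °C. Drip in the aldehyde and give it two hours at room temperature.
7. Do an aqueous workup, precipitate the phosphine oxide in cold ether, and chromatograph with hexane and ethyl acetate.

Look for a doublet around 6.25 ppm in CDCl₃, with J near 9 Hz, and a 1:2:1 cluster in the mass spectrum. Plan on roughly 35% from the tritylated compound, with a further allowance for tritylation. If a small first run gives mainly polar material, find out whether the benzoyl is still attached. Pilot your alkyne-forming step separately, since the benzoyl may not withstand strong base.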